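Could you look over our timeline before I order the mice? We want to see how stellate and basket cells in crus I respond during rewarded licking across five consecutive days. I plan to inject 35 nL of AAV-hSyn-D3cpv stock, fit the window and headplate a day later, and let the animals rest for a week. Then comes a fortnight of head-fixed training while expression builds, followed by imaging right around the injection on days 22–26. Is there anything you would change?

Interneurons labeled this way become bright within three or four days and may be usable only until about day 6, or about day 12 with mannitol. Their axons bleb, and they die two to four days later. Your mice could finish training after the cells you want are gone, so I would reverse the order.

1. Train before you inject. Implant the headplate in an earlier surgery, allow recovery, and complete the fortnight of licking practice. Do all handling and any injection habituation during this period too.

2. Give mannitol, with your veterinarian's approval. Inject a 15% solution intraperitoneally at 30 mL/kg, 15 minutes before the virus. It roughly doubles the usable period. Keep your next-day window surgery, as same-day implantation may behave differently.

3. Work backward from the cautious end of the range. With injection as day 0, finish by day 10. The latest start is deadline − (sessions − 1) × spacing, or 10 − 4 × 1 = day 6. Book days 5–9 to keep a day in hand. Without mannitol, the deadline would be day 5 and your series could not fit.

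4. Allow about three days of recovery. On day 4, refresh head fixation and map the cells, provided the mouse is well.

5. Pilot your own batch and dose before committing the cohort, because these dates come from little evidence. Take stacks of the same cells every two to three days from day 3. Look for beaded basket axons, swollen somata and missing cells, and put the deadline two to three days before the first change. A lower titer or more distant field may last longer, but let the pilot show that.

6. Repeat the stacks at every session and around day 12. Flag recordings that shortly preceded damage, and counterbalance any reward conditions across days. Check fields you have never imaged, since damage there argues against photodamage. Moderate brightness and normal resting calcium do not establish that a cell is healthy.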